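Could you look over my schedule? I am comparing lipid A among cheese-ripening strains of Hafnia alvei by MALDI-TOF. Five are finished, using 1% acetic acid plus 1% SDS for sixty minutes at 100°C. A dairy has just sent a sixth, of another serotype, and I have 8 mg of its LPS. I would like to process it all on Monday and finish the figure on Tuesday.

Keep most of that LPS back and allow until Thursday. Success with five strains does not ensure release from the sixth, which could need something like fourfold more acid, SDS and time. Its serotype may signal a different core, although that explanation is unproven and it may behave normally. MALDI will not tell you, because it largely misses whatever stays intact.

On Monday, treat a small portion as usual beside a proven strain. Run matched amounts from before and after treatment on a silver-stained gel, adding a one-tenth load of starting material. Any surviving ladder should be weaker than that lane.

On Tuesday, if it resisted, run a four-hour time course with hourly gel samples at 2% acid and 2% SDS. Move to 4% of each if necessary. Commit your main portion to the least severe condition that eliminates the ladder.

After any escalation, cross-check an independent LPS batch using 6% acetic acid at 100°C for 1.5 to 4 hours. Give an earlier strain the stronger treatment too, watching for phosphate, aminoarabinose or acyl losses. Put all conditions in the legend.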